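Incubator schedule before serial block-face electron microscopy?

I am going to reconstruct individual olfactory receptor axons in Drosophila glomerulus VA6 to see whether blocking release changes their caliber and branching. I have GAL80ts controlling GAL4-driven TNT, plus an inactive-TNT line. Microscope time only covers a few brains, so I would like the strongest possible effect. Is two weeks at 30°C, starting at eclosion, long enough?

Best answer: That is probably far too much. TNT can harm the axons that express it, even with adult-only expression. Young adults are the most vulnerable, and more heat means more toxin. You could spend months tracing swollen or broken branches without knowing whether they reflect lost transmission. Inactive TNT will not settle it, because it neither silences nor injures.

Raise the flies at 17°C and leave them there until about eight days after eclosion. Move both lines to 27.5°C and fix around day 12. This reduces damage but may not eliminate it, and it rests on experience with a single receptor neuron class.

Before booking the microscope, therefore, try a few ages, temperatures and durations in flies carrying membrane GFP. Have someone who cannot see the labels score confocal images for beaded, fragmented or missing axons. If those appear, go older, cooler or shorter. Also image odor responses in VA6 projection neurons, since a low dose may leave some release intact. Embed brains from the mildest condition that blocks output.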